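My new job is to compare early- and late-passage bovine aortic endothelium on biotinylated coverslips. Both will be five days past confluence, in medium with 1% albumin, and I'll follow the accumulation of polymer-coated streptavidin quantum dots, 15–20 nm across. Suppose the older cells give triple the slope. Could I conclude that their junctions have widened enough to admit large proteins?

I'd be using the passage of something big to vouch for the passage of something smaller. That works if they go through the same holes. Where their paths differ, either rate can change while the other stays put.

Proteins report on junctions, but in rat microvascular cultures these dots appear to cross cell bodies, perhaps owing to their coating, and show around four times avidin's apparent permeability. For bovine cells that's only a suspicion. Still, I could be mistaking greater uptake by old cells for junctional failure.

So I couldn't conclude it, since size lets me extrapolate only between tracers with a common route. I'll run FITC-avidin and phycoerythrin-NeutrAvidin at 0.1 µM on both passages, and rest any junctional claim on those. I'll also overlay the dots on cell outlines, where diffuse, nucleus-sparing signal would suggest a cellular path, and include biotin-free coverslips to check whether they're really being captured underneath.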